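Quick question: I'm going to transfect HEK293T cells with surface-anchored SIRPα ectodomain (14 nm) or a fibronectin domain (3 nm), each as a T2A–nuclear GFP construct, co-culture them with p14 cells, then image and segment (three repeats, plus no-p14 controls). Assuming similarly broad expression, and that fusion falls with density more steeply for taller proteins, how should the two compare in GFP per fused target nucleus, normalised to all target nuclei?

The measurement reflects selection. If high surface density hinders fusion, the targets that fuse will be drawn disproportionately from low expressers, and steeper inhibition will strengthen that shift.

One concern is that T2A separates GFP from the surface protein, so brightness might not track display. The two are nevertheless translated in near-fixed proportion, and normalising within each construct removes a constant difference in GFP scale. To erase the comparison, display would have to become largely unrelated to GFP, or SIRPα would have to reach the surface at a much lower density. Transient expression typically spans orders of magnitude, so ordinary trafficking variation should add scatter while preserving the ranking. Surface staining against GFP would calibrate this.

Fusion also lets nuclear GFP redistribute among the nuclei of a syncytium, including those from p14 cells. This can lower the values and blur individual differences, particularly with a simple localisation signal rather than a histone fusion. It affects both constructs, however, and reversing their order would require substantially greater dilution in the fibronectin cultures. Nothing in matched co-cultures suggests that, although a ratio below one would not by itself prove inhibition.

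Finally, SIRPα is more than a spacer, since it can bind CD47 on neighbouring HEK293T cells, depending on species and variant. Adhesion could offset some obstruction. It would have to outweigh the height effect to change the order, whereas the stated assumption is that fusion does fall more steeply with the taller protein. It therefore bears on the mechanistic interpretation more than on this prediction.

SIRPα should give the lower normalised GFP per fused target nucleus, with its distribution shifted clearly towards dim cells. The fibronectin domain should lie closer to the all-target value of one, probably somewhat below it. The size of the gap will depend on the densities reached.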